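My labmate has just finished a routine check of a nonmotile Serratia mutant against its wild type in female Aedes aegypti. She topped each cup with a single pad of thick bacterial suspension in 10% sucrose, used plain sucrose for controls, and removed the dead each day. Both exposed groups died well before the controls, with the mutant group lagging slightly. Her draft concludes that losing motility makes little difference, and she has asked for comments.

Repeat the assay with a separate pad of sterile water always available, keeping matched single-pad cups for both strains and the control. As it stands, only the controls had a clean drink, so the curves combine infection with water restriction. Hosts of a weakened strain can lose far more days to this than hosts of the wild type, narrowing the gap by perhaps a week or more. That estimate is tentative, and the paired cups will check it.

She should draw all groups from one cohort, keep the pads too far apart to wick, and replace water each morning. Sugar changes should be synchronized, with no clean sugar in exposed cups.

Because water may cut bacterial intake, she should also plate about six guts per group from extra cups one to two days in, then recount later. Better survival at unchanged loads would implicate water stress. Lower loads could mean less exposure or clearance.

The revised draft should show both conditions, each treatment's difference in median survival between them, and a strain-by-water test that accounts for cup and cohort. Until then, her conclusion about motility is premature.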